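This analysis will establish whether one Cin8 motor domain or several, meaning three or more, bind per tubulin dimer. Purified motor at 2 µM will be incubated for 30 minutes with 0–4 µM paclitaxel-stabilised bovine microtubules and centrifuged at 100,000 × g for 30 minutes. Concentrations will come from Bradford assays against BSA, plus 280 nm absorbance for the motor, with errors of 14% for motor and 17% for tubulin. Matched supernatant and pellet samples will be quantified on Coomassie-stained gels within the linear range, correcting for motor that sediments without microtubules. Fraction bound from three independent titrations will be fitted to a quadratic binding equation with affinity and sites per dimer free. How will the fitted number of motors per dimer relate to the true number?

The fitted stoichiometry is essentially the motor bound at saturation divided by the tubulin present, so concentration errors pass directly into it. Errors of 14% and 17% combine to roughly 22%. Even with both acting in the worst direction, one motor per dimer would appear as about 1.14/0.83, or 1.4. Bradford calibration does assume that the protein binds dye as BSA does, and any mismatch would survive replication. However, turning one into three requires a threefold error in the ratio. Tubulin is not that unusual in its dye response, and the motor concentration has an independent absorbance check.

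Co-sedimentation also assumes that the ligand stays soluble alone and that the polymer pellets. Paclitaxel-stabilised microtubules sediment readily under these conditions, and the motor-only correction covers independent aggregation. Some depolymerisation at the lowest tubulin concentrations would be visible on the gels and would lower the apparent number. Motors recruited through other motors on the lattice would be counted, but they are still bound per dimer, although the assay cannot say where they sit.

Finally, the quadratic equation assumes equivalent, independent sites and separates capacity from affinity best when binding is tight. Kinesin motor domains commonly bind with submicromolar affinity in tight-binding states, so 2 µM motor is suitable. Binding would approach completion near 2 µM tubulin for one site, but near 0.67 µM for three and 0.5 µM for four. With several points below 1 µM, these curves are clearly different, and moderate cooperativity would distort the affinity more than the capacity.

The fitted number should therefore approximate the true number, with roughly 20–25% uncertainty from concentrations plus the fitting error. One motor per dimer should read about 0.8–1.3, and four should read about 3–5. The analysis can distinguish one from several, though probably not three from four.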